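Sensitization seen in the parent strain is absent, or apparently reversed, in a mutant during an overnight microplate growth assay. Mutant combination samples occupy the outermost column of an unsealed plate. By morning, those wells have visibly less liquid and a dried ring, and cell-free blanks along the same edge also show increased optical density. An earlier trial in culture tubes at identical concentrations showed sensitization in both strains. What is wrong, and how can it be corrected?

The outer wells are evaporating. Water loss concentrates the medium and drugs, while dried residue and an altered meniscus distort the optical density. The rising blanks show that some of the apparent growth is not cells. Because the mutant combination samples all sat there, position is confounded with treatment, and the tube result is the more credible one.

Repeat the plate with these changes:

- Fill the perimeter wells with 200 µL of sterile water or medium, and use only the inner 60 wells of a 96-well plate, at 150 to 200 µL each.
- Randomize both strains across those wells, with untreated, single-agent and combination samples in at least triplicate, plus scattered blanks.
- Use a lid taped at the edges or an optically clear, gas-permeable seal. Humidify the incubator if possible, and avoid airtight film, since oxygen limitation can alter sensitivity.
- Check for condensation before reading, because droplets also raise the signal.

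Flat blanks and even volumes the next morning will confirm the fix. Do not try to rescue the old data by blank subtraction, since the drug concentrations changed too.

If the mutant still looks unsensitized, run tubes and plates from the same inoculum and count colonies from both. That will separate an optical artifact from a real effect of aeration or exposure time.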